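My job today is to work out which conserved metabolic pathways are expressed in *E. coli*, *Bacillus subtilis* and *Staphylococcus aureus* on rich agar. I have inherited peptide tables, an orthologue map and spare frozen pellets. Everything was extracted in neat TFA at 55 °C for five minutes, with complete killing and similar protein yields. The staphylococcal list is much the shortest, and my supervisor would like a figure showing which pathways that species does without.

Most people would first map each list onto pathways and read the blanks as biology. I could end up drawing an extraction artefact that way. This acid protocol serves the other two species well, but it can forfeit well over half the identifiable peptides in *S. aureus*. Dead cells and normal yields would give me no warning.

I will start by dividing proteins with two or more peptides by each species' protein-coding gene count, to allow for genome size. That is only a screen. Evidence on other strains and growth conditions is sparse, so I need a direct test of ours.

Using one staphylococcal culture, I will make three acid extracts and three bead-beaten SDS extracts (0.1 mm silica, three 45-second cycles, 6.5 m/s, 90-second rests). I will measure equal peptide loads identically, leaving match-between-runs disabled, and compare fully cleaved peptides, coverage and precision.

If beating recovers substantially more, I will redo that species before mapping anything. Remaining blanks will be labelled "not detected", since even good extraction cannot prove absence.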